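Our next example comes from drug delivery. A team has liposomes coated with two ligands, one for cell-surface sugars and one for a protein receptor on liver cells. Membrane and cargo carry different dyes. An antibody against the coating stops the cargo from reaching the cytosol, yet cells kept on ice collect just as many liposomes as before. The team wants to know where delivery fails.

Don't blame a later step yet. On ice, you may be watching only the loose grip on sugars, while the antibody weakens a firmer grip that develops with warmth. So pulse the liposomes onto cells at 37°C, chase with the antibody still present, and count everything retained, surface and internal. Separately, score the fraction that released cargo. Compare each with controls. Lower retention suggests an attachment defect, while normal retention with less release supports a later block. This reasoning comes from limited virus evidence, so check early times for degradation too.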